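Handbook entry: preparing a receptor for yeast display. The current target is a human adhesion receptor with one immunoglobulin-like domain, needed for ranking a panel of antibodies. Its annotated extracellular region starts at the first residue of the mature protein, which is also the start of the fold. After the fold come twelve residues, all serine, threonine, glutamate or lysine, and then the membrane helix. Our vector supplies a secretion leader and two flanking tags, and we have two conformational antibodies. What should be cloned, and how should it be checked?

Clone the whole annotated region. Annotated boundaries cause trouble when they include hydrophobic residues outside the fold, and a retained native signal peptide can do similar harm. Either can lower both tags and nearly abolish conformational binding. Here the insert begins after the signal peptide and its only extension is polar, so a series of trimmed constructs is unnecessary.

1. Insert the region in frame between the tags and sequence it. The vector's leader handles secretion, and sequencing rules out cloning errors before you interpret any signal.

2. Run three independent inductions, with uninduced cells and a well-displayed control alongside. Replicates show how much induction varies, and the controls establish background and confirm that induction worked.

3. Set the cytometer voltages with the well-displayed control. Fixed settings let you judge the new construct against a known standard.

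4. Stain for each tag and with each conformational antibody, and record geometric mean fluorescence. The N-terminal tag reports total display, the C-terminal tag reports full-length display, and the antibodies report folding.

5. Read the signals together, because each answers a different question. Strong tags with clear antibody binding mean the construct is usable. Loss of only the C-terminal tag suggests truncation. Strong tags with weak binding by both antibodies point toward the fold, provided that the antibodies work on the native receptor.

6. Heat aliquots of displaying cells for ten minutes at temperatures from about 45 to 75 °C, then cool and stain them. Binding should fall, which confirms that the antibodies depend on the folded state.

7. If these checks pass, rank the antibody panel with this construct. Express binding relative to the C-terminal tag, so that differences in display are not mistaken for differences between antibodies.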